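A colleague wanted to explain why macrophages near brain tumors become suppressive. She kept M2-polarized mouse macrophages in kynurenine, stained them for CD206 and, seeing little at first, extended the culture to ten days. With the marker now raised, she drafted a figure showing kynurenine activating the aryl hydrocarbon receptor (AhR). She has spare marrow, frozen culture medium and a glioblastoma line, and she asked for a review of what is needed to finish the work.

The usual next move is to add an AhR antagonist, but that would leave the active molecule unidentified. Macrophages metabolize kynurenine to quinolinate, and her long wait fits a product building up. She should proceed in this order.

1. Compare vehicle, 20 µM kynurenine and 20 µM quinolinate at about six and ten days. A mediator should act ahead of its precursor. Include NAD+ to check whether activity lies further downstream.

2. Measure quinolinate in cells and medium by mass spectrometry, preferably tracing labeled kynurenine, and adjust the endpoints to its appearance. Assay tumor cells and macrophages separately and transfer conditioned medium, because the tumor may supply kynurenine while macrophages finish the job.

3. Repeat the vehicle, kynurenine and quinolinate treatments with and without the kynurenine 3-monooxygenase inhibitor UPF648, or in normal and kynureninase-knockout cells. This experiment decides the question and deserves most of her effort. Verify that the block lowers quinolinate. Kynurenine should then fail while added quinolinate still raises CD206, which also shows that the blocked cells remain able to respond. If her cells make no quinolinate, or kynurenine withstands a verified block, she should turn to direct signaling or a different branch.

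4. Measure CD8 T-cell proliferation, since a marker does not establish suppression. Start near five T cells per macrophage and adjust until control macrophages barely suppress.

5. Examine signaling last. In the leading model, released quinolinate activates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206. An NMDA receptor agonist should mimic quinolinate and add little on top of it, while antagonists or knockdown should remove the effect.

Her figure should label this route as proposed until those tests are done. Support comes largely from small experiments in GM-CSF-derived mouse macrophages, the receptor assignment depends mostly on drugs, and AhR may still contribute.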